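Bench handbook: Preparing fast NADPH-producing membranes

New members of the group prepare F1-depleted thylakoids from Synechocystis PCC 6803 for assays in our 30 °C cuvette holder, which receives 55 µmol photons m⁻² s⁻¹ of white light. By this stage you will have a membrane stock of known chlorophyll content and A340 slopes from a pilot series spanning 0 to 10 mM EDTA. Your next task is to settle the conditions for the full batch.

Most people first pick the smallest EDTA dose at which the slopes stop improving. Here that yields only about a third more activity when double is within reach. The curve flattens because EDTA also dislodges phycobilisomes, which the membranes need under so weak a lamp.

1. Treat with 10 mM EDTA for an hour at 4 °C, then sonicate on ice (six 30-second rounds, 50% duty) to release F1 thoroughly.

2. Wash twice in buffer containing 10 mM MgCl₂ to clear the EDTA.

3. Replace the antennae, since this recovers the missing activity. For every 5 µg chlorophyll in 1 mL, supply purified phycobilisomes amounting to about 18 µg phycocyanin and 9 µg allophycocyanin. Keep dark for 20 minutes at room temperature and spin down. Try larger additions until the slope stops growing.

4. Do likewise for unstripped controls, because isolation itself sheds antennae.

5. Accept the batch if it nearly matches those controls with 2 mM ADP and 5 µM FCCP, which collapses the gradient. Milder stripping is unproven but can be judged the same way.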